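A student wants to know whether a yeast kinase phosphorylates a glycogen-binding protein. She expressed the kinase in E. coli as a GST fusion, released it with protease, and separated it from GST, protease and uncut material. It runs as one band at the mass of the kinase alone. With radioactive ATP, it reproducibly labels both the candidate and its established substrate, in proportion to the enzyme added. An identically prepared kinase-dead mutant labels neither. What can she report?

Begin with how a band forms. In the linear range, its background-corrected signal is S = a × E × t, where E is enzyme concentration, t is time, and a describes activity on that substrate under the assay conditions.

The value of a belongs to whatever preparation is in the tube. An intact GST fusion can label a protein that the free kinase does not, while treating its established substrate normally. A dead mutant would lose both activities, so a result obtained only with a fusion calls for cleaving or swapping the tag.

Here, however, GST was removed before any reaction was run. Her measurements already describe the untagged kinase, and the usual reading holds without a further tag comparison.

At matched E, t, substrate molarity and exposure, dividing the signals cancels the shared factors:

S(candidate) / S(established) = a(candidate) / a(established).

The inactive mutant ties the labelling to the kinase's active site. She can report direct phosphorylation in vitro, giving this ratio as the relative efficiency under her conditions. Whether it happens in living yeast is a separate question.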